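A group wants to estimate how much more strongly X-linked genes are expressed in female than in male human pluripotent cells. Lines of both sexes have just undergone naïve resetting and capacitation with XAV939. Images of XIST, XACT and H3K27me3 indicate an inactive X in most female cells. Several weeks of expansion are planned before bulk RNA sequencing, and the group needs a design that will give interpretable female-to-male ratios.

Expand both sexes in E8, harvest early, and measure the fraction of female cells whose inactivation has eroded. The reason follows from how bulk expression adds up.

1. For a normally silenced gene, let an active copy contribute one unit. Male cells and intact female cells then each contribute 1.
2. An eroded cell contributes 1 + r, where r is the reactivated copy's output.
3. With eroded fraction f, and all else equal, the ratio is (1 − f) + f(1 + r) = 1 + fr. Culture alone can therefore create an apparent sex difference approaching twofold.
4. Because r varies between genes, the practical remedy is to minimise f. Maintaining Wnt inhibition with XAF (XAV939, Activin A and FGF2) does not achieve this. XIST can disappear within two months there, whereas E8 preserves it longer.
5. Estimate f as nuclei lacking both XIST and H3K27me3 domains divided by nuclei scored, at baseline, three weeks and harvest. Counting every nucleus with biallelic XACT would include some newly inactivated chromosomes.

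Evidence favouring E8 is narrow, so confirm silencing of key genes by nascent RNA-FISH before interpreting their ratios.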